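Can a procedure do exactly what you asked and still hand you the wrong molecule? Bromotrimethylsilane will remove a phosphonate's ethyl groups and uncover a protected amine in the same flask. But the ethyl groups leave as ethyl bromide, which can attack that amine. Both deprotections succeed, yet part of the product now carries an ethyl on nitrogen. Reactive conditions don't stop at the reaction we had in mind.

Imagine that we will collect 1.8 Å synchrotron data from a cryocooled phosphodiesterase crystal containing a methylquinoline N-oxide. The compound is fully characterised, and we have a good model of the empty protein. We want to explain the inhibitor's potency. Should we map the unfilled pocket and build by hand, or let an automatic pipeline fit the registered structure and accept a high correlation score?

Notice that a labile molecule meets an energetic step between characterisation and interpretation. That is where unplanned relatives arise. The beam stands where the reagent stood, and the wandering piece would be oxygen, though the chemistry is quite different. A pipeline given one structure will fit that structure, and a single misplaced atom may barely dent its score. We would then explain potency with a fictitious contact.

Take the first route. The oxygen can migrate from nitrogen to a ring carbon, probably through irradiation, and the sparse evidence is enough to justify looking. The chemist can add a trap for ethyl bromide, but we have no established preventive, so we must inspect. Calculate the difference map without ligand or site waters, orient the ring by its outline and methyl group, and see where the oxygen joins it. Deposit that species under its own chemical definition. If the oxygen has moved, don't use its new contacts to explain the original inhibitor's potency.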